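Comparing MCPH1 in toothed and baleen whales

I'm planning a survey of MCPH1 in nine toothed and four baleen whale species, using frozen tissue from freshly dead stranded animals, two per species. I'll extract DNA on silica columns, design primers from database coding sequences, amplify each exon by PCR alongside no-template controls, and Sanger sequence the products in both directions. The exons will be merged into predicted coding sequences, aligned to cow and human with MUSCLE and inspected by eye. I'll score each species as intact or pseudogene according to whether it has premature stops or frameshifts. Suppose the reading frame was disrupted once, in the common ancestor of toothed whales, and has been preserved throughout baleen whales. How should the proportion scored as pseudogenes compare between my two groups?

An ancestral disruption should pass to all nine toothed species, and fresh frozen tissue should yield DNA that preserves it, with little damage or selective loss on silica.

At amplification, some sequence is left behind. Primers designed from coding sequence sit inside exons, so exon ends go unread, amounting to roughly a fifth or a quarter of the gene, and very short exons may be missed. The original lesion could lie there. However, it probably lies in the readable majority, and roughly 30 million years of decay should have added further stops or frameshifts in most lineages. Intronic primers would close these gaps.

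PCR and sequencing could instead create a lesion. Direct Sanger sequencing reads the pooled product, diluting individual polymerase errors, and a false call would have to survive both read directions and recur in a second animal. That is very unlikely.

During merging, unread bases could masquerade as deletions, but comparison with cow and human should reveal these artefacts at exon joins. They should be entered as missing data.

The expected result is therefore all or nearly all toothed species scored as pseudogenes (about 9 of 9), against no baleen species (0 of 4). The shared disruption represents one evolutionary loss.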